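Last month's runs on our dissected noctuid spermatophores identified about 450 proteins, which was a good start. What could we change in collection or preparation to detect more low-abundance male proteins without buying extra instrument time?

The biggest gain will probably come from keeping sperm, wall and female proteins out of the sample, since abundant peptides crowd out the rare ones.

- Freeze females as soon as pairs separate, to limit proteolysis and female secretions. Use virgin males of one age, remove all bursal tissue and briefly rinse each spermatophore.
- To minimize female material, try gently separating pairs five minutes into mating. A Spodoptera exigua male completes his spermatophore outside the female, so you can collect it from him. Process it promptly, since his own proteases still act. Other species may not do this and the gain in depth is uncertain, so pilot a few against dissected ones.
- Open spermatophores in cold PBS with protease inhibitors instead of grinding them, and lift out the wall. Fresh samples are better here, because freezing ruptures sperm. Pellet sperm at about 1,000 g for five minutes, clarify the supernatant at top speed and save the other fractions.
- Pool five to ten per replicate, then use SDS with SP3 or S-Trap cleanup and overnight trypsin at about 1:50.
- If a few bands still dominate a gel, cut those out and pool the digests of the remaining lane into one injection. You will lose proteins that migrate with them.

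Compare the soluble fraction with your current preparation in two existing slots before switching. Also ask the facility about data-independent acquisition, which often adds depth in the same run time.

Meanwhile, search last month's data against a database that includes male accessory gland transcripts. Small, fast-evolving seminal proteins are often missing from annotations, so you may already have their spectra.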